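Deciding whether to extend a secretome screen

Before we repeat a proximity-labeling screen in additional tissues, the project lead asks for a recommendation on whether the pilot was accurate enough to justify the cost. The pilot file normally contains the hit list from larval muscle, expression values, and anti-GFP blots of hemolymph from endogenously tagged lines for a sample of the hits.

1. Blot at least five similarly tagged, established circulating proteins alongside the hits, spanning their abundance, size and processing. Limited evidence suggests that half or more can escape detection, making a good pilot look poor.
2. Calculate sensitivity as controls detected divided by controls tested. Include blanks, because they measure the misses.
3. Base your recommendation on how the hits' detection rate compares. A similar rate is consistent with an accurate screen, while a much lower one suggests false hits or easier controls.
4. Leave highly expressed blanks unresolved, because transcript levels may not predict visibility.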